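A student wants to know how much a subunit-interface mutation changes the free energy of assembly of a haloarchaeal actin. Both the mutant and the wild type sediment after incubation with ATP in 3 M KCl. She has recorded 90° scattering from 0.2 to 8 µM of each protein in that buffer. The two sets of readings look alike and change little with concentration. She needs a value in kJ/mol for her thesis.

Ordinarily you would fit these readings for critical concentrations (Cc), but haloarchaeal polymer can pellet without scattering detectably. Since the elongation constant is 1/Cc, ΔΔG = RT ln(Cc,mutant/Cc,wild-type). Intensity follows I = b + m·max(0, C − Cc) at total protein C, so a negligible m leaves both thresholds undetermined.

Raise m by repeating both series with about 17.6% PEG 8000, reading after three hours with MgATP at 37 °C against PEG blanks and ADP controls. This remedy rests on one protein, so verify each threshold by PEG-free pelleting and call ΔΔG apparent.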